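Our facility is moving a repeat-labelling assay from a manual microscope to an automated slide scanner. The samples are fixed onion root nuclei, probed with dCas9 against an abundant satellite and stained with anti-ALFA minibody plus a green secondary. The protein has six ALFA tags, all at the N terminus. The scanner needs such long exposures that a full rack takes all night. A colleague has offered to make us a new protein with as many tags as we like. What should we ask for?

Ask for twelve in total, keeping your six at the N terminus and adding six at the C terminus. That should roughly double the light per focus, whichever instrument collects it.

The obvious request is the longest array possible, but twelve on each end stains less brightly and with more background, perhaps because dCas9 stops working well. Below that, your kind of antibody detection gains almost proportionally from three tags to twelve. Merely rearranging your six as three per end would help only slightly, leaving you at about half of what six per end offers. Inserting short linkers would do nothing you could measure.

Here is how I would set it up.

1. Have the protein built as six tags, dCas9, six tags and a final histidine tag, with five-residue glycine-serine linkers separating the ALFA copies.
2. Prepare slides with each protein at one concentration, using Atto550 tracrRNA to mark bound complex. Bind, wash, post-fix and block normally.
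3. Give them an hour at 37°C in a humid chamber with minibody at 1:500 in 1% BSA/PBS, then three PBS washes of five minutes each.
4. Give them another hour at 37°C with Alexa 488 anti-rabbit at 1:100. Wash, dehydrate, air-dry and mount in DAPI medium.
5. Scan with identical settings and check that the two colours coincide. For 25 to 50 nuclei per protein, work out (green foci − green background) / (red foci − red background), using nuclear areas without foci as background.
6. Look at absolute intensities and background before shortening the exposure, since a poorly binding protein can still give a good ratio. Titrate the antibodies using a no-guide slide.

The evidence behind this is narrow, and totals between twelve and twenty-four are unexplored, so let your own scans decide how far the exposure can drop.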